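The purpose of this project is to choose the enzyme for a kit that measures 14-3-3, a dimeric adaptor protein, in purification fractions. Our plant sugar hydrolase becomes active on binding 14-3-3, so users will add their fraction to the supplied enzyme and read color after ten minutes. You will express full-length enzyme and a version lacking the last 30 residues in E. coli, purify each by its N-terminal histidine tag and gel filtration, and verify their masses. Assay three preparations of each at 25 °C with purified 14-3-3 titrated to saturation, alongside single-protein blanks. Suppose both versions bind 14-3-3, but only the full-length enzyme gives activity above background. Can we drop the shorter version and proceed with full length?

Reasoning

A kit that reports 14-3-3 through color needs binding to produce catalysis. In the outcome you describe, the shorter enzyme binds but stays silent, so I first wonder whether it could have been unfairly rejected. Weaker affinity could hide activation at a single low concentration, but titrating to saturation removes that explanation. The deletion might disrupt either the activation mechanism or the folding of the catalytic site. Those are different explanations, yet both leave an enzyme that cannot report 14-3-3, and three preparations make a single bad purification an unlikely cause.

Bacterial expression raises another question, since 14-3-3 proteins usually recognize phosphorylated sites and E. coli generally does not supply those modifications. That would matter if neither version responded. Here the bacterially made full-length enzyme both binds and becomes active, so the material you would manufacture already has whatever it needs.

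Could its color come from something other than activation? A contaminating bacterial hydrolase, or basal activity of the enzyme itself, would appear in the enzyme-only blank. Activity carried in with the adaptor would appear in the 14-3-3-only blank. Signal above those backgrounds that rises and saturates with added 14-3-3 is the response the kit needs, and 25 °C is close to ordinary bench conditions.

The inactive binder does suggest one subtler risk. An N-terminal tag also captures molecules clipped at the C-terminus, and gel filtration might not resolve a loss of 30 residues. Such molecules could take up 14-3-3 without making color. However, that loss is roughly 3 kDa, which mass verification should reveal if it affected much of a preparation. A minor amount would only trim the signal, and would give no reason to prefer a version with no signal at all.

Yes, given that result, I am confident you can drop the shorter version and proceed with the full-length enzyme. It is the only one of the two that turns 14-3-3 binding into something your users can read.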